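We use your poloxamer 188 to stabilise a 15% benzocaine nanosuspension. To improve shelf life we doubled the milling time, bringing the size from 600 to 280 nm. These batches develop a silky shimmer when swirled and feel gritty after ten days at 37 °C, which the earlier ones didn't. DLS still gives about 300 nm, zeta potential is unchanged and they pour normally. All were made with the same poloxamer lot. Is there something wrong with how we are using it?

The likeliest explanation is that benzocaine is growing into needles or plates, which cause both the shimmer and the grittiness. It is fairly soluble for a nanosuspension drug, around 1 mg/mL, so it is prone to Ostwald ripening. Longer milling adds fines and damaged surfaces that dissolve and feed larger crystals, especially when warm. DLS can miss these because they settle out or dissolve on dilution, and a steady zeta potential does not rule them out.

Your poloxamer level may contribute, since you have roughly doubled the surface it must cover. However, normal pouring and a steady DLS size argue against aggregation as the main problem, and the shared lot makes a material fault unlikely.

I would proceed in this order:

1. Examine undiluted samples of both batches, including any sediment, by polarised light microscopy at 200× and 500×, without letting the slide dry. Bright needles or plates confirm growth, while irregular clumps suggest aggregation. Check freshly milled material too, as growth can start before storage.
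2. Run XRPD on the damp coarse fraction against your starting drug. Benzocaine is polymorphic, and a form change would call for gentler, cooler milling.
3. Return to the original milling time if 600 nm meets your performance needs and that batch is clean under the microscope. Smaller particles settle more slowly, but often ripen faster.
4. If you need 280 nm, keep the mill cool and screen a growth inhibitor alongside the poloxamer, starting with 1 to 2% PVP K30 or 0.5 to 1% low viscosity HPMC. If growth persists, try HPMC up to about 3%, though the best level for benzocaine needs testing.
5. Compare your current poloxamer level with 1.5 times that amount, particularly if you see clumps. Measure dissolved benzocaine too, because excess poloxamer can raise solubility and accelerate growth.

Hold the trials at 5, 25 and 37 °C for at least two weeks, with the 600 nm batch as a control. Follow them by microscopy and by laser diffraction, diluting for the latter with filtered, benzocaine-saturated vehicle. Reject any with needles or plates longer than about 2 µm, whatever DLS shows, and confirm shelf life with longer storage. Avoid repeatedly warming and cooling the same vial, as that itself drives growth.

If crystals still appear at your intended storage temperature, freeze drying to a powder for reconstitution is the fallback.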